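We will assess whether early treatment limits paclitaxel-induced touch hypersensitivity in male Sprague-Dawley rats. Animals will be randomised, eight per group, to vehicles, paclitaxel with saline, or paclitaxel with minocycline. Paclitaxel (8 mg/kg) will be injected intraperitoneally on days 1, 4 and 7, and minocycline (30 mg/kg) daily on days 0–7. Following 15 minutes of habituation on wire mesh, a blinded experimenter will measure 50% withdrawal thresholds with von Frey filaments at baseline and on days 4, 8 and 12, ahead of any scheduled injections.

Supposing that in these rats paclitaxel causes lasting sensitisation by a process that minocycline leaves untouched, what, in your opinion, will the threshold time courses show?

I expect thresholds to fall along essentially the same course in both paclitaxel groups, while vehicle controls stay near baseline. The decline will probably be emerging by day 4, clear by day 8 and still present on day 12, with no consistent benefit from minocycline.

Both groups receive the same cumulative 24 mg/kg of paclitaxel, and if minocycline leaves the sensitising process untouched, starting it early gives no protection.

Sedation or direct analgesia from minocycline could mimic protection, but this would require an effect that persists at the time of testing. Measurements precede injections, so those on days 4 and 8 come roughly 24 hours after the last dose. With a half-life in rats of roughly a few hours, little drug should remain or accumulate. Day 12 follows five days of washout. Any transient effect is therefore unlikely to separate the curves.

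With eight rats per group, expect some scatter between the paclitaxel means. Compare those two groups directly across time, where the estimated difference should be small beside their shared drop from controls.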